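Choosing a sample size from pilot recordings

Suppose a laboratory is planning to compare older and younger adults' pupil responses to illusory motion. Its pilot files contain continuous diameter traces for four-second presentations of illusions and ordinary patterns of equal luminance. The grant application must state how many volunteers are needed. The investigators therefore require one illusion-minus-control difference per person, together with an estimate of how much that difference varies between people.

Build each person's difference from the mean baseline-corrected diameter over the entire four seconds. The sample size calculation inherits this choice. It is customary to remove a second or two as light reflex, but responses to equally luminous images can part at around 350-500 ms, and an illusion may evoke a constriction that soon recovers. A late score can shrink that effect or reverse its sign, leaving the project sized for the wrong quantity.

Because long averages dilute brief events, also prespecify means before and after two seconds, and the slope b from diameter = a + b × time at roughly 400-650 ms. Evidence for these timings is thin, and bright onsets may prolong the shared reflex, so confirm the divergence in the pilot traces.

For each planned outcome, calculate the standard deviation s of the individual differences and choose the smallest age effect d worth detecting. About 16 × s²/d² people per group gives 80% power at a two-sided 5% level. Budget also for controls matched in contrast and spatial frequency, and for motion ratings after recording. Without these, even a well-powered difference cannot be attributed to perception.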